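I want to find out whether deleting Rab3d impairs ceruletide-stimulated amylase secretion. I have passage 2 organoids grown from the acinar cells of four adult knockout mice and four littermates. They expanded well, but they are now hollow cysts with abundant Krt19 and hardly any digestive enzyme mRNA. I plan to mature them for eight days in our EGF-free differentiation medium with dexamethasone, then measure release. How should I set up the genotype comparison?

Change the maturation schedule first, because your secretion assay needs cells that make plenty of enzyme. Dexamethasone starts the return to acinar identity, but after day 4 it holds down Amylase and Cpa1. Eight days of exposure could leave both genotypes too immature to reveal a secretion defect. The IGF1R inhibitor picropodophyllin also helps early and hinders later.

1. Feed on days 0 and 2 with medium containing 10 µM dexamethasone and 0.2 µM picropodophyllin.
2. Exchange all the medium on days 4 and 6, leaving both drugs out.
3. For each genotype, keep companion wells with neither drug and with both throughout. Measure Amylase and Cpa1 mRNA on days 0, 4 and 8, looking for a strong rise after withdrawal. Krt19 drops on either drug schedule, so it cannot tell you the cells are ready.
4. On day 8, stimulate with ceruletide or vehicle. Divide released amylase by released plus cellular amylase, subtract the vehicle fraction, and compare genotypes with mice as replicates.

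Match passage numbers, since recovery is only partial and fades with passaging.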